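The free DNA band on a gel brightens when a small molecule is added, apparently because a protein has released its binding site. Yet DNA rescued from a protein precipitate runs in that very band. Credit it all to release, and you exaggerate how much binding has weakened.

Exercise physiologists face something similar when they score rehydration as drink minus urine. Concentrated milk drinks can hold water in the bowel, and water leaving in stool gets scored as kept. In both fields, a number has two sources and is named for one.

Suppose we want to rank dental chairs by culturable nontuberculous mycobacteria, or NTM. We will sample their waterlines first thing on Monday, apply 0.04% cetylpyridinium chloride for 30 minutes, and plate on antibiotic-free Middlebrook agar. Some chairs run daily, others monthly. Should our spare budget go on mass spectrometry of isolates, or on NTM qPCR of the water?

Our number has two sources as well, because anything surviving the disinfectant can be counted. The plate is our band, and the other survivors are our rescued DNA or stool water. Idle chairs probably harbour more of them and could wrongly top the list.

For dental lines that is a suspicion. In drinking water, this method can give under 10% confirmed NTM from stagnant, bacteria-rich first draws, against 75% or more from cleaner taps. High qPCR cannot vouch for those colonies, since stagnation can raise NTM and competitors together.

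So choose mass spectrometry. Pick at least 10% of each sample's colonies at random, extract by bead beating, and run MALDI-TOF with a mycobacterial library and positive control. Add heterotrophic plate counts, treating thousands per millilitre as a warning, and multiply each colony count by its own confirmed fraction before ranking the chairs.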